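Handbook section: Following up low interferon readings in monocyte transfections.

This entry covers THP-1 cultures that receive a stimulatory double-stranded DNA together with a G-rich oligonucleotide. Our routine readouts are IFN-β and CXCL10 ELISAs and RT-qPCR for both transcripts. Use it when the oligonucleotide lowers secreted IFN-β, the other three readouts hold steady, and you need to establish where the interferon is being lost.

The usual approach takes steady CXCL10 as proof of working protein synthesis and blames something specific to interferon. However, CXCL10 can escape a global translational shutdown that silences interferon.

1. Prepare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control whose terminal guanines are replaced by thymines. Measure viability, because CXCL10 can conceal cell damage.
2. At about eight hours, add 100 µg/ml cycloheximide to hold ribosomes in place. Resolve cytosolic lysates on 10–50% sucrose gradients, recording absorbance at 254 nm. This is the decisive experiment, since lost polysomes reveal global shutdown.
3. Collect four fractions and add equal foreign RNA to each before extraction, to correct for uneven recovery.
4. After RT-qPCR, compute 2^(Ct_spike − Ct_target) and divide by the transcript's sum over all fractions. A lighter IFNB1 distribution alongside a heavier CXCL10 distribution indicates escape.
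5. Repeat with several oligonucleotide batches, because some also lower interferon mRNA and CXCL10.
6. If translation is normal, turn to secretion, protein stability and assay interference.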